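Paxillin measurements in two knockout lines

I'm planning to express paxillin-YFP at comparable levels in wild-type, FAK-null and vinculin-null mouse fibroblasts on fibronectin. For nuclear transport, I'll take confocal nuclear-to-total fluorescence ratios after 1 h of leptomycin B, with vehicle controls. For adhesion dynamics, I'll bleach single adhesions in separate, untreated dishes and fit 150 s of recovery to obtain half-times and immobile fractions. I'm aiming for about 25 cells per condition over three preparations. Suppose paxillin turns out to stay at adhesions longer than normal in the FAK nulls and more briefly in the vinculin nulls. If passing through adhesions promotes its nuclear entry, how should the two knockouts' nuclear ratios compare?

Picture one paxillin molecule during the hour of treatment. It diffuses through the cytoplasm, binds an adhesion for perhaps tens of seconds, leaves, and occasionally enters the nucleus. Normally it is soon exported, but once leptomycin B has inactivated CRM1, it largely stays. The hour therefore allows many adhesion visits, and the rise over vehicle mainly reports cumulative entry.

Does that molecule still meet the adhesions you measured in untreated dishes? Leptomycin B gradually depletes cytoplasmic paxillin and traps other shuttling proteins, such as zyxin. However, recovery after bleaching mainly reflects how quickly bound paxillin leaves, which depends little on the size of the free pool, and the cells should stay spread and attached over an hour. All three lines get the same treatment, and their defining differences, the missing FAK or vinculin, persist throughout. To reverse the ranking, the drug would need a large, genotype-specific effect on exchange. Modest compression of the differences is more likely.

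The molecule's time at an adhesion also matters only through how many molecules pass through, which is roughly the exchanging bound pool divided by the residence time. A twofold longer stay could be offset by twice as much exchanging paxillin at adhesions. Nothing you describe implies such compensation, and your images and mobile fractions will let you check it.

On your hypothesis, then, I would expect the nuclear-to-total ratio after leptomycin B to be highest in the vinculin nulls, intermediate in wild type and lowest in the FAK nulls. Compare each line's rise over its own vehicle control, since ongoing export should keep the vehicle ratios low and closer together. If both knockouts instead accumulated more than wild type, turnover alone would not explain entry, and loss of a binding partner that retains paxillin outside the nucleus would be the next explanation to test.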